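A stimulus that is ample for one response can leave another at background.

A bacterial memory switch flips during continuous exposure to the customary inducer dose, yet can ignore a brief pulse. Fivefold more inducer can make that pulse register, probably by disabling the switch's repressor faster.

Stripes of a guidance protein can repel one class of embryonic neurons while a second class spreads evenly, apparently indifferent. On stronger stripes, the second class accumulates. In both cases, a borrowed dose hides a real capacity.

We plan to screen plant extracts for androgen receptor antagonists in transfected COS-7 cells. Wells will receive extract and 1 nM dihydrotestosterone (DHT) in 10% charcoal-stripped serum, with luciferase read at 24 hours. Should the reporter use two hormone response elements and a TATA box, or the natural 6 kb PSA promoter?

Here too, one dose is expected to suit different responders, and may fall below the threshold of one.

| Input | Responds | May stay silent |
|---|---|---|
| Usual inducer | Continuous exposure | Brief pulse |
| Usual stripes | First neuron class | Second class |
| 1 nM DHT | Tandem elements | PSA |

With no induction to block, real antagonists would be missed.

An androgen reporter's dose response depends on its promoter, however tightly DHT binds. PSA can respond strongly at 10 nM yet stay below twofold at 1 nM, where tandem elements respond well. Choose the tandem reporter. Because laboratories' results are mixed, first test both with vehicle, 1 and 10 nM DHT, then confirm hits on PSA at a dose that induces it.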